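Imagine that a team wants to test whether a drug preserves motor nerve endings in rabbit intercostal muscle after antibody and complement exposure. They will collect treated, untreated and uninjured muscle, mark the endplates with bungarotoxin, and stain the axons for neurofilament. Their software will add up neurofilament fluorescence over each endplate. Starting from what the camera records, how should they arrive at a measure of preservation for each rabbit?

Equal totals could be mistaken for equally healthy axons. Summing pixels discards their arrangement, so stained fragments could match continuous branches. This probably, though not certainly, explains why software can miss protection in anti-GM1-treated mice with neuron-only complex gangliosides. In rabbits it needs checking.

Since continuity is what the sum omits, classify terminals blind as continuous, fragmented or absent, and compare their software readings. Keep the software if both damaged classes stand clearly apart from normal. If many fragmented terminals read as normal, use 100 × continuous terminals ÷ all terminals for each rabbit.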